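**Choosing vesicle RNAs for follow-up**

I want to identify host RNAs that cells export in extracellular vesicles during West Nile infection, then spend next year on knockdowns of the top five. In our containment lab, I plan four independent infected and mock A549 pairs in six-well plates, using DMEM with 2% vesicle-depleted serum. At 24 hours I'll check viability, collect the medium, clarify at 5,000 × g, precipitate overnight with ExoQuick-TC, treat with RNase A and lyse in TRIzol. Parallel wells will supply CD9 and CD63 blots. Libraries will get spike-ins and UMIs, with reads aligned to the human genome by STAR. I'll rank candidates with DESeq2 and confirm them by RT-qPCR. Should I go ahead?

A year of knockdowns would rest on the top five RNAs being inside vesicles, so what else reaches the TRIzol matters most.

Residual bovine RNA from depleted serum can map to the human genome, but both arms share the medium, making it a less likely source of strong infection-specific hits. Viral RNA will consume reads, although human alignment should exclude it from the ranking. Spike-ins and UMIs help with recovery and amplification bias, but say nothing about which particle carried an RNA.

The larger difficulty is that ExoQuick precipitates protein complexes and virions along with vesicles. Which of these escapes both the RNase and the mock comparison? Protein complexes occur in both arms, and the viability check gives some guard against extra leakage. Virions occur only in the infected arm, and their envelopes exclude RNase. Any host RNA inside them would align to the human genome, look like induced export and pass RT-qPCR. The amount is uncertain, but they should be removed before ranking.

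Six-well harvests leave little for gradients or capture. A practical alternative, found experimentally though on limited evidence, is that moderate heat opens virions while RNA-containing vesicles survive. RNase must be present, because heat alone leaves traces of viral RNA.

I would first add RNase A to clarified medium from both arms, heat at 56°C for an hour, spin at 3,000 × g and precipitate the supernatant. Before making libraries, confirm clearance by viral RT-PCR and plaque assay, and vesicle survival by microscopy and blots, keeping normal containment.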